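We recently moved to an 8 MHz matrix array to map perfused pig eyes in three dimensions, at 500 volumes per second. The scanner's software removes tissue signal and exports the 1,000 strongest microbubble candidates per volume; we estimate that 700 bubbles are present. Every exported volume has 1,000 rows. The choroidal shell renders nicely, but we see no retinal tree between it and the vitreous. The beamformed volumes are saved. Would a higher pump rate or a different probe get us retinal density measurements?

The usual response is to adjust the flow or hardware, but that assumes the retinal echoes were never recorded. Your export may simply be discarding them. Every volume fills its quota, and choroidal bubbles, clutter and noise can all outrank a weak retinal echo. Allowing 300 spare places does not guarantee room for it.

Reprocess the saved volumes with the quota disabled and nothing else altered, offline if necessary. A branching retinal pattern that rises above the vitreous background shows that the loss was computational. Expect many false points too, which make this rendering unsuitable for density.

To obtain usable numbers, reduce clutter and noise ahead of localization. Begin by registering the volumes with three-dimensional phase correlation. Apply singular value decomposition across roughly 800 volumes, placing the tissue cutoff at the curve's first inflection. Add a temporal high-pass filter only if tissue remains. The axial speed below which it suppresses flow equals sound speed × cutoff / (2 × transmit frequency). At 8 MHz, a typical 50 Hz cutoff sacrifices flow below about 4.8 mm/s, so you will probably want it lower.

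Next, measure the intensity standard deviation in representative vitreous and subtract it from every voxel. Use the sign of temporal frequency to separate approaching from receding flow. Localize each set with a Gaussian point spread function, leaving the quota off. Finally, connect positions by optimal assignment and discard tracks shorter than 10 consecutive volumes.

This recipe rests on limited two-dimensional experience, and the crowding mechanism is an inference. Try a kernel three voxels wide against larger ones, and check that the track length suits your volume rate. Accept the result when the vitreous is nearly clear, the layers separate and counts are reasonable on their own. If no tree appears, record it as not reconstructed, then review filtering, coverage, probe sensitivity and perfusion.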